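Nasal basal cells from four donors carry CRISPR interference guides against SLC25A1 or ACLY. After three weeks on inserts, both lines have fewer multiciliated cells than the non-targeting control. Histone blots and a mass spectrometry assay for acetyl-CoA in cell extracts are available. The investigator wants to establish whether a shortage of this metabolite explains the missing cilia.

Start with what an extract measures. Let C be acetyl-CoA made from citrate by ACLY, A that made from acetate by ACSS2, and M the remainder. The assay reports T = C + A + M.

Both knockdowns restrict C, so their agreement says nothing about whether A can replace it. Raising A can lift T while C stays low. In airway cells lacking citrate export, expect ACSS2 plus acetate to deepen the ciliation defect.

The rescue must therefore raise C. That requires ACLY, so use the SLC25A1 line. It also requires cytosolic citrate, which basal cells import poorly, so express SLC13A5. Compare cultures with and without added citrate, verify that intracellular citrate increases, and expect partial recovery only with both.

Since T cannot certify success, read FOXJ1 promoter accessibility and H3K27 acetylation near day 2, then ciliated area at three weeks. Recovery, together with the ACLY phenotype, supports dependence on citrate-derived acetyl-CoA.

Treating C and A as separate pools is an inference. Check for direct harm by crossing ACSS2 with acetate in both control and knockdown cells.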